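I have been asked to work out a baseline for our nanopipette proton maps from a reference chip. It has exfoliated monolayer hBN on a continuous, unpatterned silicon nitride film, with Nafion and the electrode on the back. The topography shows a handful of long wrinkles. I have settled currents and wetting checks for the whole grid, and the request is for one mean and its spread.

Steady proton current needs an unbroken route to the polymer. Wrinkles can provide one on supported monolayers, probably through trapped water, when their cavities reach a polymer-backed hole, even outside the scan. This nitride is unpatterned, so there is no hole anywhere for a wrinkle to reach. I have no reason to trace or exclude the ridges. I will keep every properly wetted pixel, calculate the mean and standard deviation of the settled currents, and report those as the baseline and its spread.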